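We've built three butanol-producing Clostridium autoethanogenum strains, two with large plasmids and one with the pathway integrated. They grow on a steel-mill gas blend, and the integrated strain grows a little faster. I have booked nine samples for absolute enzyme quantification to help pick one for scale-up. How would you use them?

Harvest three cultures of each strain just as that strain enters stationary phase, before its density drops. Find those times from pilot growth curves, keeping gas plentiful so that starvation does not set the plateau. Your faster strain may be ready first.

Exponential samples could make all three look alike, because plasmid expression can fall later even with antibiotic present. That late change may be exactly what distinguishes your best producer. Rank the strains by pathway enzyme per microgram of soluble protein. Evidence for this timing is limited, so check final butanol titers and follow them if they disagree.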